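Measuring DNA building blocks is meant to reveal whether a drug stops their production. In the microbe Sulfolobus, though, hydroxyurea raises most of them relative to RNA building blocks, probably because slowed replication uses fewer. Meanwhile their absolute amounts fall as dying cells leak. Neither change need reflect production.

Tick researchers face something similar when they estimate completed blood meals from the drop in larvae attached to a rodent. Newcomers offset departures and dead larvae hang on, so an unchanged count can conceal successful feeding. Both measurements are balances, with income and spending merged.

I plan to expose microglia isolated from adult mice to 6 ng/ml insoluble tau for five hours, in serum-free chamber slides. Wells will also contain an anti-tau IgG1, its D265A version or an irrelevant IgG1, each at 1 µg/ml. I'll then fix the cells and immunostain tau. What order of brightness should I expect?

My image will be another balance, and reduced spending raises a balance just as extra income does. Tau entry matches synthesis or attachment, while digestion matches consumption or dropping off. Thinking only of entry, I'd put the intact antibody first and D265A, which cannot engage Fcγ receptors, level with control. If those receptors also speed digestion, I could then mistake a working antibody for a failure.

Which effect wins has to be measured. In neonatal microglia, intact IgG1 can give about half the control signal and D265A about double, probably because its complexes get in but resist clearance. I therefore tentatively expect D265A brightest, control next and intact IgG1 dimmest. To settle it for adult cells, I'll compare tau spot area per viable cell across three preparations, and add anti-CD16/CD32, up to about 3 µg/ml, 1.5 hours ahead. If blockade reverses the dimming, I'll score tau lowering as the desired effect.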